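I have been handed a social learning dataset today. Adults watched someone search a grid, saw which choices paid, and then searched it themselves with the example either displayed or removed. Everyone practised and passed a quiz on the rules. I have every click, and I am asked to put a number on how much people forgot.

My instinct is to subtract group means, but removing the example might also change what people attempt. A minority may faithfully replay it, failures and all, and passing the quiz doesn't exclude that. I would be calling people forgetful who retained every location.

So I'll take trials with at least one demonstrated miss and label anyone who reproduces the full set on half or more. I'll compare their share between conditions, then report the gap with and without them. If it mostly vanishes, that points to this subgroup, though only descriptively, since condition influences who copies.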